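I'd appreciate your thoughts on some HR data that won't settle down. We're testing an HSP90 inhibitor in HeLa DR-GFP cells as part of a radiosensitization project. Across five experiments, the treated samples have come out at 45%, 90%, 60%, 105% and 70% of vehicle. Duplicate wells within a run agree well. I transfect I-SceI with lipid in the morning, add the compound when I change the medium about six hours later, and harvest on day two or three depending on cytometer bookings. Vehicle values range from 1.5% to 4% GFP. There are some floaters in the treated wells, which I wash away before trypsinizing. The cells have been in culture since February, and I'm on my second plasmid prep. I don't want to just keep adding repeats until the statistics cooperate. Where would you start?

I'd start by fixing the harvest time. Agreeing duplicates point to differences between runs, and day two versus day three changes both GFP accumulation and drug toxicity. The floaters suggest you may be losing the most affected cells. Sort your five results by harvest day, then plasmid prep, and see whether either separates them.

Next time, harvest 48 hours after transfection, pool floaters with attached cells, stain with a fixable viability dye and fix in 2% formaldehyde for 15 minutes, so bookings no longer matter. Count cells too, and choose a dose that keeps viability above roughly 80%.

My second suspect is drug timing. BRCA2 and RAD51 take hours to decline after HSP90 inhibition, so some repair may precede their loss. Compare your schedule with a 16-hour pretreatment, using fresh drug aliquots, and blot for RAD51 loss and HSP70 induction.

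Third is variable delivery. Thaw early-passage cells, seed a fixed number, use one plasmid prep and cotransfect a little mCherry for normalization. Include no-I-SceI controls with both vehicle and drug, since any drug-induced background would mask inhibition. Add a RAD51 siRNA control, plus a cell cycle profile, since fewer S/G2 cells will lower HR by itself.

Treat the existing runs as pilots, then commit to three or four under the final protocol. If the control behaves but the drug still varies, switch to radiation-induced RAD51 foci in EdU-positive cells, using your radiosensitization schedule.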